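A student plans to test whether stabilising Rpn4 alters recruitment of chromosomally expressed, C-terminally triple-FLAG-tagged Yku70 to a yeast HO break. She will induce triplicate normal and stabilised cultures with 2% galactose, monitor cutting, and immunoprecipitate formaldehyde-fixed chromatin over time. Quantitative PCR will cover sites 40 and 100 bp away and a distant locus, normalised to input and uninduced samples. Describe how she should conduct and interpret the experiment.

Let's follow a cell growing in raffinose, where its GAL promoter is free of glucose repression. We add galactose, HO accumulates, and over tens of minutes the chromosome breaks. Ku binds quickly. If the ends rejoin accurately, HO cuts again, while other ends begin resection and lose Ku.

Will that cell still be in the same state when we measure it? A long wash or a wait in glucose could allow repair or Ku release. If we add formaldehyde directly to each sample, with identical fixation times, we capture occupancy within minutes, which is short against this time course.

Could a cell with stabilised Rpn4 simply receive its break later? If it reached 40% cutting while the normal strain reached 80%, we could see a twofold difference with no change in recruitment. But we are already monitoring cutting, so a gap that large would be obvious, and a few percentage points would matter little.

We can therefore proceed as planned, sampling matched log-phase cultures before induction and at roughly 30, 60, 120 and 180 minutes. We keep both amplicons from spanning the cut, calculate recovery relative to each sample's input, and divide by the distant locus and uninduced values. Sheared fragments are a few hundred bases long, so the 40 and 100 bp sites should largely agree. We expect enrichment at both after induction, with the distant locus flat. At comparable cutting, lower enrichment in the stabilised strain means reduced Yku70 occupancy, higher enrichment means increased recruitment or retention, and matching curves mean no detectable effect.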